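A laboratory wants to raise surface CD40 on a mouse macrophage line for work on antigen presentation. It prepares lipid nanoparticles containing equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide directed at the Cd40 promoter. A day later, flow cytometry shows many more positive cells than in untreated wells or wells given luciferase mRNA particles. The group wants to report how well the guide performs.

These measurements cannot yet show that the guide works. MPH has no DNA-binding domain, but in excess it can activate a promoter without a targeting guide. Neither control contains MPH, so neither reveals this background. Establish the MPH dose first, as follows.

1. Begin with dCas9-VP64, MPH and guide at 0.8 : 0.00625 : 1 by mass. For 100,000 cells, try 80 ng, 0.6 ng and 100 ng. An equal-mass mixture carries 160 times as much MPH relative to guide, so even a fivefold cut leaves about a thirtyfold excess.
2. Package the three RNAs in separate particles. Keep dCas9-VP64 and guide fixed while stepping MPH from about 100 ng down to 0.1 ng, and include wells with none. Diluting the original particles would leave their proportions unchanged.
3. Run every MPH dose with the Cd40 guide and, in parallel, with a scrambled guide that also bears MS2 loops. Keep untreated wells for the baseline.
4. At each dose, subtract the percentage of CD40-positive cells with the scrambled guide from that with the Cd40 guide. This is the specific activation. Select the lowest MPH dose that brings it close to its maximum while the scrambled wells remain near baseline.
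5. Encapsulate all three RNAs together at the selected ratio and titrate the total dose, again with a scrambled counterpart. If background returns, lower MPH first, and test MPH alone to trace the source.

Report the specific activation, even if it is much smaller than the original signal.

The starting ratio rests on limited evidence from T cell reporter lines, and macrophages may need a different one. Promoters that respond to NF-κB may be more prone to background than others, but only the scrambled wells will tell you its size. Repeat the titration whenever you change the promoter, cells or particle formulation.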